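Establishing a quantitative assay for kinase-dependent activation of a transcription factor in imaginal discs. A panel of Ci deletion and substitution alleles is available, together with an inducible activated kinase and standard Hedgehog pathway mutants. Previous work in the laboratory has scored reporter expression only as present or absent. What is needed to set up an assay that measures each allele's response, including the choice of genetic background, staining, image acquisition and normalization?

I would measure ptc-lacZ in anterior smo mutant clones, with and without the activated kinase, presumably Fused. This excludes Hedgehog input and keeps Cos2 present. Removing Cos2 blocks Ci processing, but can mislead as the only background: Fused still stimulates wild-type Ci there, yet can fail to stimulate, or even inhibit, alleles missing some of its target sites. Cos2 probably helps it act through an incomplete set. Map each allele against those sites, including S218, S286/T294, S1230 and S1382, and run smo cos2 clones in parallel to see whether its response depends on Cos2.

Use MARCM to mark clones with GFP and drive the kinase, and make each allele the only source of Ci, over a null such as ci94. Keep reporter dosage constant and include dose-matched wild-type Ci in every batch and background. Alleles that cannot support development will need a rescuing ci transgene that is lost in the clones.

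Raise uncrowded cultures at 25°C, heat shock for an hour at 37°C about two days after laying, and dissect wandering larvae three to four days later. Fix for 20 minutes in 4% formaldehyde and stain for beta-galactosidase by immunofluorescence. Add 2A1 for full-length Ci, checking that your deletions retain its epitope. Stain some discs for Engrailed too, because very strong activation induces it and can lower ptc-lacZ.

Take confocal stacks at 12 or 16 bits, with settings fixed so that the brightest genotype does not saturate. Image the whole pouch and project the same depth through the nuclei each time.

Outline clones blind on the GFP channel, choosing anterior pouch clones well clear of the border stripe. Subtract background measured in posterior cells, then divide by the border stripe of wild-type discs stained in the same tube and distinguishable by a marker. A disc's own stripe is a good reference within one genotype, but it varies with the allele.

Aim for about ten discs per condition across three independent crosses, averaging clones within each disc. Report both activity levels as well as the change, tested two-sided, since an already active allele can look unresponsive. Start with wild-type Ci alone, and move to the panel once the kinase gives a reproducible increase. Before calling an allele unresponsive, compare its border stripe with and without Fused kinase activity.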